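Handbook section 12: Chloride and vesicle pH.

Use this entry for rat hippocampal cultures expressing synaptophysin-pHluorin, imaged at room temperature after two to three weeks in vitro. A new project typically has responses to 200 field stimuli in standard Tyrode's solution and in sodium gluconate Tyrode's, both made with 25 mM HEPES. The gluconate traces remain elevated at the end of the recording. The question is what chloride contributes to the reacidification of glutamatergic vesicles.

1. Cross three anions (chloride, gluconate and non-buffering methanesulfonate) with 5 and 25 mM HEPES. Removing chloride makes final vesicle pH sensitive to trapped buffer, so merely matching HEPES can leave a misleading plateau.
2. Change baths just before imaging to spare the cytosol. Separate out boutons labelled by luminal VGAT antibody, because GABAergic vesicles may behave differently.
3. Normalise between baseline and the last stimulus, since substitution shrinks responses. Fit an exponential with a free plateau to distinguish incomplete from slow recovery.
4. In separate runs, rapidly apply MES saline at pH 5.25 as stimulation ends, and fit the protected fluorescence recorded at about 5 Hz. This isolates acidification from retrieval. Expect a control time constant near 5 seconds, and quench unstimulated cells to check background and exchange.
5. Credit chloride only with effects common to both substitutes and both HEPES levels. Expect slowing to survive and the plateau to vanish, but verify this, as the evidence is narrow. If every low-chloride bath leaves a plateau, examine retrieval, free calcium and a true chloride requirement.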